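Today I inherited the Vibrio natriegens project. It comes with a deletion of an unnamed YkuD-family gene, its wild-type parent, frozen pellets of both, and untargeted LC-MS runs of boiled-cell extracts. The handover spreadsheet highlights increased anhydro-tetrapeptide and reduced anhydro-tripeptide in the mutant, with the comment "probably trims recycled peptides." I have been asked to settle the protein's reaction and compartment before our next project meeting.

My first job is to pull the UDP-MurNAc-tetrapeptide trace from the old runs. If trimming has failed, Mpl should be making lots of it, and UDP-MurNAc-pentapeptide should be down. I need to see the pentapeptide clearly before trusting an empty tetrapeptide trace.

Why can't I just accept the comment? Those highlighted fragments used to be wall. Removing a periplasmic L,D-transpeptidase would leave fewer tripeptides there, giving me the same spreadsheet as removing a cytoplasmic carboxypeptidase. Boiling pooled the compartments, too.

So the pellets go to sacculus preparation and muramidase digestion. If 3-3 links, tripeptides and glycine-exchanged stems are depleted, I will lean toward a transpeptidase.

Meanwhile, I will build ampG deletions in both backgrounds and save medium as well as cells. If stopping import erases the anhydro-tetrapeptide gap, the enzyme probably acts inside. If the gap remains, it probably acts earlier.

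I am borrowing expectations from a single species, and our Mpl might reject tetrapeptides. I will cross-check with purified protein and an intact, working fluorescent fusion. Until then, I will report both reaction and location as open.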